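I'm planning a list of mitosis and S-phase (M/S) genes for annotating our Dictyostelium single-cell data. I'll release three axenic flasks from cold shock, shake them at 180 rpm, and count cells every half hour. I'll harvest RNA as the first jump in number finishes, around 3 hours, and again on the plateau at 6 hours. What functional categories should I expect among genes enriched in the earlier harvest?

Your harvests are timed by an outcome, and it is the first outcome after an enforced pause. By the time any cellular job is visibly finished, the RNA that supported it may have given way to something else. The first round after a pause may also be atypical, however neatly the cells go through it together.

In this system, the 3-hour cells are already at the peak of G2 growth expression, so expect translation and ribosomal protein genes. The seemingly quiet 6-hour cells are expressing M/S genes for a division near 8 hours. Your list could be close to the opposite of what you want. Harvesting at 1 hour wouldn't rescue it: some mitotic genes peak then, but few of the normal M/S markers do, probably because cold distorts that cycle.

Use the build-up to the second division as your M/S sample. Collect hourly for ten hours, set aside 0–2 hours, and contrast 5–7 hours against 3 hours. The evidence for these exact times is limited, so adjust them to where your single-cell cluster markers peak. Retain genes that both peak in the later window and are significantly higher there.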